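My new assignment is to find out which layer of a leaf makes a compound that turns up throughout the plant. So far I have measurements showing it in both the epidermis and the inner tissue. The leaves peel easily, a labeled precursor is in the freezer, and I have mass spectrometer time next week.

Incubating each layer alone is tempting, but a peel can lose its metabolites within hours and make a producer look idle. I will feed whole detached leaves through their petioles, then peel and freeze only at harvest, sampling several times over a day.

The source should tend to lead in both labeled product per milligram and percent labeling, 100 × labeled / (labeled + unlabeled). Measuring labeled precursor in each layer will tell me whether better delivery explains that lead. Because transport continues in an intact leaf, I will confirm the location by imaging or biosynthetic gene expression.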